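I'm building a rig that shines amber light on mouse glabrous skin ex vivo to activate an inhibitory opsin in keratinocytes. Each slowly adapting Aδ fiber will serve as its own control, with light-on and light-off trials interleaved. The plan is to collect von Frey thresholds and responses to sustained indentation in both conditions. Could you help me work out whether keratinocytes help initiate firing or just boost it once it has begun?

A filament threshold can take only the values in your kit, even when a fiber is its own control. Any change that stays between neighboring filaments is recorded as zero. Mouse afferents can fire less with no movement in their median von Frey threshold, and that match doesn't establish that initiation is intact.

Make a feedback-controlled force ramp your threshold test. It picks up increases in slowly adapting Aδ fibers in this skin. The case that it catches what filaments miss rests on sparse, indirect mouse data, but its confidence interval tells you how large a shift remains plausible either way.

Center a flat, circular 0.8 mm probe on the receptive field, raise force smoothly from zero to 100 mN in 10 seconds, and note the force at the first spike. Do this with and without light, balancing the order across fibers. Count spikes in separate indentation trials.

Then put a confidence interval on the paired threshold differences. Conclude that the inhibition affects only ongoing firing if firing drops and that interval excludes the smallest shift you specified as meaningful.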